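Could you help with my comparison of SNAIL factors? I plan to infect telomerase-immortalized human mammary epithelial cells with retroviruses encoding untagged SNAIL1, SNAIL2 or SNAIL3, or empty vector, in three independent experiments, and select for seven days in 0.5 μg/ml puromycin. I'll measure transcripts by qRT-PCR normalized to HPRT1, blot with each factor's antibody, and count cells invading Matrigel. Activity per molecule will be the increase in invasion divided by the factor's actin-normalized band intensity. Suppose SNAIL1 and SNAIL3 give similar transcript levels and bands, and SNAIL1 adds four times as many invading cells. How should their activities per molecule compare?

Band intensity depends on both protein abundance and how well the antibody detects it. Your antibodies could easily differ severalfold in signal per molecule, and actin normalization corrects only for loading. Similar transcripts don't settle this, because SNAIL proteins turn over rapidly and may differ in stability and translation. If SNAIL3 were a quarter as abundant but detected four times as efficiently, you would get exactly these results with equal activity per molecule.

Calibrate each antibody against known amounts of its purified protein, or give all three factors the same tag and compare matched levels. For now, the SNAIL1 construct adds four times as much invasion, but the relative activities per molecule cannot be determined.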